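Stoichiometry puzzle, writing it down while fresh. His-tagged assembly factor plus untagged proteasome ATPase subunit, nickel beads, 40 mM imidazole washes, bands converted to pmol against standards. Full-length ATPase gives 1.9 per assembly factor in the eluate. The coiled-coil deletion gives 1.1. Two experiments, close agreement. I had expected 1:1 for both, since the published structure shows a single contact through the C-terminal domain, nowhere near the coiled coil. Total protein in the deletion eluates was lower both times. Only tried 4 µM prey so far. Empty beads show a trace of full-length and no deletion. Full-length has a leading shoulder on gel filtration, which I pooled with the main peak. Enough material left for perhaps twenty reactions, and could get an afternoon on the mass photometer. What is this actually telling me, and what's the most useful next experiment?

My best bet is that the full-length ATPase self-associates through its coiled coil, so one C-terminal contact with the assembly factor brings down two subunits. That fits the structure, the drop to 1.1 and the leading shoulder. Proteasomal ATPases normally pair through these coils, and without its usual partner mine could be pairing with itself. Lower total protein in the deletion eluates follows too, provided bait recovery was equal, which I can check on the existing gels. If more bait came down with full-length, that prey may be helping it stay on through the imidazole washes. The ratios would then describe only what was retained, so I'd report bait and background-subtracted prey separately at fixed bait input.

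The main alternative is that I pooled larger oligomers or aggregates with the shoulder, inflating the average. The trace on empty beads hints at that, though it is too little to explain the excess directly. A second binding site is less likely. With only 4 µM tested, I also can't assume saturation, so 1.9 could be partial occupancy by something bigger than a dimer.

Mass photometry is the most useful next experiment. I'll run the factor alone, each ATPase alone and both mixtures, incubating at micromolar concentration and diluting to about 10 to 20 nM immediately before recording. Full-length dimers and a 2:1 complex, against deletion monomers and 1:1, would settle it. A spread of larger species would point to aggregation, while 2:1 only in the mixture would suggest factor-stabilized dimerization or a second site. The free proteins may be near the 30 to 40 kDa detection limit, so I'll rely mainly on the complex masses.

Beforehand, I'll rerun a little full-length on gel filtration, keeping the shoulder and main peak separate for measurement. If reinjected main peak regenerates the shoulder, the association is reversible.

Seeing only monomers would be inconclusive, since weak complexes fall apart on dilution. In that case I'll crosslink lightly before diluting, with the deletion as a control, and spend eleven reactions on both constructs at 1, 2, 4 and 12 µM, plus empty beads at the top concentration and one bait-only control. Plateaus near two and one, using shoulder-free protein, would support the dimer.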